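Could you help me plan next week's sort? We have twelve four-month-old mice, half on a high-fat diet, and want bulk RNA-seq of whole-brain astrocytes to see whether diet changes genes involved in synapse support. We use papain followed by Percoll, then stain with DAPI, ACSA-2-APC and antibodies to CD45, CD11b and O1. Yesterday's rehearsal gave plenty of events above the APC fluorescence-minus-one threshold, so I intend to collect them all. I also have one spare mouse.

Plan to collect only ACSA-2-high cells. Intermediate events pass your other gates and add endothelial and neuronal transcripts, even when few neurons survive. That could mimic a change in synapse support.

1. Retain the viability, singlet and three exclusion gates.
2. Outline the APC-high and APC-intermediate populations, using their differing forward and side scatter to settle the border.
3. With the spare mouse, compare high-only, high-plus-intermediate and unsorted samples by qPCR. High-only material should retain Aldh1l1 with very little Snap25 or Pecam1. Otherwise, raise the border.
4. Apply those criteria to both diets, checking that diet has not shifted the staining.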